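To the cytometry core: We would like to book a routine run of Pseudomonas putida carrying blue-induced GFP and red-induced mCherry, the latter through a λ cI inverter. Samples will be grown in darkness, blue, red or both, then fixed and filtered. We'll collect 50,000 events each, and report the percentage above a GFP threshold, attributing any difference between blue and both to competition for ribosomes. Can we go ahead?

Users often fear that our lasers will trigger their light sensors, but fixed cells cannot respond. Before booking, though, notice that your comparison changes two things inside the cell and assigns the result to one. In a circuit that reverses its signal, the output rises as an upstream repressor falls. Either can affect an unconnected gene, and they may pull in opposite directions.

Your blue-only cells should be rich in cI with little mCherry, and your doubly lit cells the reverse. If cI lowers GFP, fewer blue-only cells may cross the threshold. You would then underestimate competition, miss it altogether, or find that extra load apparently helps.

In E. coli, a cI inverter can suppress a circuit with no designed cI regulation, and the low readings come with the inverter's output off, the opposite of a burden effect. Since the mechanism hasn't been identified, we can only suspect the same in P. putida.

Please add an expected cI level to each row of your sample sheet, and bring all four conditions for a strain with the same red sensor but no inverter. We'll compare background-corrected GFP intensity as well as percentages. If red raises GFP only when the inverter is present, the inverter is implicated. That control responds to red in reverse and may make much less mCherry, so also bring the inverter strain with mCherry deleted. Suppression should persist in it, while reporter burden should disappear.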